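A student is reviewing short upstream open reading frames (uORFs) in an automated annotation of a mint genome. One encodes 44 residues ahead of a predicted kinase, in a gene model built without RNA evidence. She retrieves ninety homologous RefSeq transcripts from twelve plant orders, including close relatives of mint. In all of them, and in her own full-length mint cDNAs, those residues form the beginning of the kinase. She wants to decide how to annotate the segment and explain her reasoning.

Start with the two ways a conserved peptide can appear upstream of a protein. If it is really the protein's N-terminus, transcripts should usually encode both together, with separation arising through occasional splicing differences or annotation errors. If it is a regulatory uORF, transcripts should usually keep them apart, although splice variants can join them. Such variants can make up about a quarter of homologous transcripts and occur in distant lineages.

Both origins can therefore yield widespread fusions. The more informative quantity is their share, which leads to these steps.

1. Collect homologues by searching RefSeq transcripts with the uORF using tBLASTx. Short queries score weakly, so allow E-values up to 2000.
2. That permissiveness admits chance hits, so also require a main ORF match at an E-value below 0.1, in frame within the transcript's largest ORF.
3. Count a transcript as fused if the uORF match lies inside that largest ORF, in any frame. Otherwise, count it as separate.
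4. With at least ten transcripts, calculate R = fused / (fused + separate).
5. Choose a cutoff that keeps known regulators. In plants, set aside R of 0.3 or more. This boundary is empirical, with no measured error rates.

The calculation matters when fusions are a minority, because rejecting on their mere presence would then lose real regulators. A candidate just below the cutoff remains unresolved and deserves testing.

Here there is no mixture to interpret. Every homologue is fused, so R = 90 / (90 + 0) = 1, and the mint cDNAs are continuous too. The separate form exists only in a prediction made without RNA evidence.

The ordinary reading of the alignment is right. The student should annotate the 44 residues as the kinase's N-terminus, rebuild the gene model from her cDNAs, and remove the uORF entry.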